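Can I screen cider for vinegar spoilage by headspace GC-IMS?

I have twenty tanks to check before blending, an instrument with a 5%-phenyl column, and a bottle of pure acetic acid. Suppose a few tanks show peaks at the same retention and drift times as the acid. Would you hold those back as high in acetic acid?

You could mistake aroma for acid. In kefir, one setup can miss hundreds of mg/L of acetic acid while ethyl acetate and diacetyl counterfeit three of its peaks. Results vary across labs using your column type, so check with cider.

Run all three standards separately, and see whether similar ciders with at least equal assayed acid lack those peaks, which would undermine the assignment. Only for overlap, heat the drift tube to about 120 °C, if possible, to shift diacetyl, or try a polar column, then recheck the standards. Meanwhile, decide your blend from a liquid acetate assay.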